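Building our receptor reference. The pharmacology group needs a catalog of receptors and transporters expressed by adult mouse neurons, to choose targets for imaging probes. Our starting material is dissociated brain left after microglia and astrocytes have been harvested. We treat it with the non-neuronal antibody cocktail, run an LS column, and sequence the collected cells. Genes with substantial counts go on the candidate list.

Negative selection keeps every cell that escapes labeling. An endothelial transporter can therefore enter a neuronal catalog with convincing counts, and replication will not expose it.

1. Screen a trial fraction by RT-qPCR, because the cocktail gives 90% purity in some hands and much less in others. Compare Map2 and Tubb3 with Cldn5, Pecam1, Olig2, Aif1 and Gfap.
2. When endothelial markers persist, combine 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads, allowing 12 minutes at 2–8°C. Neither glial harvest targets these cells.
3. When Olig2 persists, try anti-O4 beads before the cocktail to capture oligodendrocytes.
4. Validate changes on a divided suspension, because supporting evidence is sparse. A two-cycle increase in Ct(Cldn5) − Ct(Map2) means about fourfold less relative endothelial signal.
5. Check Kcnj8 and Rgs5, since CD31 beads do not target pericytes.
6. Measure recovery, which may be only tens of thousands of cells. Under about 100 ng of RNA, adopt a single low-input protocol, remembering that rare receptors may escape detection.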